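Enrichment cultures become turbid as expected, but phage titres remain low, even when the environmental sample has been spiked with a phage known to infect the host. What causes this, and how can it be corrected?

Most likely the host reaches stationary phase before the phage has multiplied enough. Turbidity only shows that something grew. I would consider these causes in order:

1. The inoculum is too heavy or too old. Start with log phase cells at an OD600 of 0.02 to 0.05, aerate well, and sample at four to six hours as well as overnight.
2. The phage is adsorbing poorly. Add 1 to 5 mM calcium and magnesium, and match the medium and temperature to those that give good plaques. If a membrane separates sample and host, mix them directly.
3. The sample is interfering. Solids bind phage, and native bacteria can outgrow your host, so centrifuge and filter it first. Neutralise it, and dilute it tenfold if you suspect inhibitors.
4. Phage is being lost at harvest. Pellet the cells, use a low-binding PES filter, and skip chloroform, which inactivates some phages.

To distinguish them, add about 10^4 PFU/mL to host in clean broth, host with sample, and sample alone. Titre at the start and after six hours (longer for slow growers), before and after filtering. Less than a hundredfold rise in clean broth points to the first two causes. Failure only with sample, or a decline in sample alone, points to the third, and a drop on filtering to the fourth.

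If titres remain low, transfer the filtrate 1:10 into fresh host for a second round.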